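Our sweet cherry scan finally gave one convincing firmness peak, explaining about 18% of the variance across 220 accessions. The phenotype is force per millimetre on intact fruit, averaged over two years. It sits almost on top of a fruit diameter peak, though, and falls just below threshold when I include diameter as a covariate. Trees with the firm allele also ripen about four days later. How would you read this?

My best bet is a real locus affecting fruit development, with part of its firmness signal coming through size or maturity. Force per millimetre depends on fruit size even when the flesh is identical, and later cherries tend to be firmer.

Slipping just below threshold doesn't rule out a direct texture effect, though. Compare the allele's effect before and after adding diameter, then ripening date, keeping kinship and structure in the model. If most survives, texture probably differs too, although this won't separate one gene from linked ones.

Next harvest, puncture peeled flesh from both allele classes, matched for size and maturity. Also check whether you're on chromosome 4, where firmness and maturity QTL are known to coincide. Meanwhile, expect selection for this allele to bring later ripening.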